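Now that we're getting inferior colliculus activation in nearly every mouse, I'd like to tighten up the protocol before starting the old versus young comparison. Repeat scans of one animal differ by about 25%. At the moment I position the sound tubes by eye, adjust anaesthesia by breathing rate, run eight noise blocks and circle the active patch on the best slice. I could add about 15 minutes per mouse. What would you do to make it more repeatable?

I'd first replace the hand-circled patch with a fixed anatomical region spanning the colliculus, since picking the best slice adds noise and bias. You can test that on your existing repeats. Then I'd change three things:

- Fix the tubes to the cradle with a depth stop, and check sound level at the tips daily.
- Standardise anaesthetic dose and time from induction, holding temperature at 37 °C and logging breathing. Medetomidine with about 0.5% isoflurane is a good option if isoflurane alone gives unstable responses.
- Spend the extra time doubling to 16 blocks over two runs, cutting random error by up to 30%.

Rescan four or five mice to check the improvement, then interleave ages. Get auditory brainstem thresholds too, because age-related hearing loss, especially in C57BL/6 mice, could masquerade as a brain difference. The outline might also affect the groups unequally, so check that any age difference holds with individual anatomical outlines drawn blind to age, averaging the whole region both times.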